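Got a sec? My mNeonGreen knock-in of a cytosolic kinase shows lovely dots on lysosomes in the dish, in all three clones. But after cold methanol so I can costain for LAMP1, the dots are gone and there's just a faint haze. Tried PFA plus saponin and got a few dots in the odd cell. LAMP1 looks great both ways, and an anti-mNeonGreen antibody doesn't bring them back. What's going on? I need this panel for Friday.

Your kinase is most likely loosely bound to the lysosome surface and comes off during fixation or permeabilisation. Methanol can extract it, while PFA may crosslink too little of it to withstand saponin. LAMP1 survives because it spans the membrane, and the antibody's failure suggests the protein has left rather than gone dark.

For Friday, I'd make the panel live. Add 50 nM LysoTracker Deep Red for 30 minutes and image in normal medium at 37°C, switching channels quickly because lysosomes move. Alternatively, load far-red dextran overnight and chase for three to four hours. If it must be LAMP1, transfect a little LAMP1-mCherry today and pick dim cells.

In parallel, try faster fixation with warm 4% PFA plus 0.1% glutaraldehyde for 10 to 15 minutes. Skip the PBS rinse, since even brief nutrient withdrawal can release some lysosomal signalling proteins. Quench autofluorescence with fresh 1 mg/mL sodium borohydride, permeabilise with 0.05% saponin, and put LAMP1 in far red. Include untagged cells for background, and check that LAMP1 staining tolerates the glutaraldehyde.

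These losses vary with the protein and protocol, so check by watching one field as you go. If the dots vanish in fixative, stay with live imaging. If they go with saponin, fix longer and shorten the permeabilisation. Either way, measure the lysosomal share of the kinase in live cells, since processing can distort it even when dots survive.

As a fallback, image live on a gridded dish, fix on the stage, stain for LAMP1 and find the same cells, allowing for some lysosome movement.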